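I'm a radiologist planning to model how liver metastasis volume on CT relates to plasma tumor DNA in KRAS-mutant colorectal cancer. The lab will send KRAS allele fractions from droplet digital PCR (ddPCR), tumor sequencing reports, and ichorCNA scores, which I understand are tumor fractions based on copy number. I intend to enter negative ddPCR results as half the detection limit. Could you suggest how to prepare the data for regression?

That substitution risks placing substantial burdens at the bottom of your curve. In these colorectal patients, some ddPCR negatives score above 5% by ichorCNA, with missed tumor DNA the leading explanation.

Ask the lab to measure its ichorCNA floor using low-burden patients and healthy donors outside its reference panel. Some datasets level out near 5%, while many go lower. Have negatives well above that floor tested for another mutation from the tumor report.

Fit your main model to ddPCR-positive samples and state that restriction. Show confirmed misses, unresolved samples and low-scoring negatives separately against volume, treating none, even zeros, as tumor-free.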